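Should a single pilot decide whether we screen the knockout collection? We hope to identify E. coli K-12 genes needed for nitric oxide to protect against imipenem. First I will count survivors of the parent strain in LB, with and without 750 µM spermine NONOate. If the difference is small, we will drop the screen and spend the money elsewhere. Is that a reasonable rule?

Best answer: Only if the pilot also includes minimal glucose medium. Your dose barely protects in rich broth but keeps most cells alive in minimal medium, at least in one strain each of E. coli and Salmonella. You could abandon a workable screen.

Grow and treat log-phase parent cells in E salts with 0.4% glucose and in LB with 4% glycerol. Use untreated, donor, 12.5 µg/ml imipenem and combined arms, plus 50 µM CCCP with and without imipenem as an LB positive control. Compare surviving fractions at 2.5 hours within each medium.

As for why, the likely explanation is partly that killing depends on the proton motive force, which broth-grown cells retain better under NO. They still depolarize somewhat, so a membrane potential shift cannot replace counts. Fuller growth arrest in minimal medium is also possible, and equal NO exposure across media is not established. Your pilot will not settle the cause, and your decision does not depend on it. If only minimal medium gives clear protection, screen there and report your hits as applying to that medium.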